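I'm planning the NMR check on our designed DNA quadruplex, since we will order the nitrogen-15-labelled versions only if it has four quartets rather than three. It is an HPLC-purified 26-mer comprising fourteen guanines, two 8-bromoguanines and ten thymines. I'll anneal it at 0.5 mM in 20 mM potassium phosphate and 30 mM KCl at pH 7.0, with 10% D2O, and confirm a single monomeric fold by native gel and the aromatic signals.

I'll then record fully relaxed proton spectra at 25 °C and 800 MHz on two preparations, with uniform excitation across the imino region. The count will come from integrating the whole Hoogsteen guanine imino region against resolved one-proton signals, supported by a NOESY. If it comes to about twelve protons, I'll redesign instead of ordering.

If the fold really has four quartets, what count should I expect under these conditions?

Four quartets contain sixteen hydrogen-bonded guanine imino sites, and your sequence can supply exactly that many. Bromination replaces H8 and leaves the N1 proton intact, so the two bromoguanines disappear from the aromatic region but still contribute to the imino count.

The integral, however, depends on how many of those sites carry a proton. You are annealing in 10% D2O, so about a tenth will carry deuterium, while carbon-bound references such as thymine H6 remain fully protonated. Sixteen sites should therefore integrate to about 14.4, and twelve to about 10.8. Lengthening the relaxation delay cannot recover that difference, since your spectra are already fully relaxed. If your reference is instead a resolved guanine imino, it carries the same deuterium fraction and the factor cancels.

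Exchange with water could lower the count further, particularly for the outer quartets. At pH 7.0 and 25 °C, I expect a stable potassium quadruplex to protect them well enough for that loss to be small. Presaturation would be the main risk, because irradiating water for longer transfers more saturation to the iminos and could push a true four-quartet count towards twelve. Your gel and aromatic checks address mixed folds and multimers, and uniform excitation removes bias within the imino region, though it does not guarantee equal response at an aromatic reference.

I would confidently expect about 14 to 15 protons against a nonexchangeable one-proton signal, or about 16 against a well-protected imino. Go ahead, using water suppression that avoids presaturation and taking a sharp, resolved quartet imino as your reference. On that scale, order at about sixteen with a consistent NOESY, and redesign at about twelve. An uncorrected twelve against an aromatic signal corresponds to roughly thirteen sites and would not by itself justify a redesign.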